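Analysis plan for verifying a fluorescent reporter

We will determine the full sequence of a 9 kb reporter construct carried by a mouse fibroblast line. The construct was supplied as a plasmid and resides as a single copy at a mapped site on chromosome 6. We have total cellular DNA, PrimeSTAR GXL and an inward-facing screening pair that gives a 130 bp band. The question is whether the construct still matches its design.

A hasty report would treat the screening band as verification, although it represents only 130 bp. On a small circle, that same pair with GXL would also amplify the entire construct, including internal copies of the binding sites that outward primers would conceal. Tandem repeats would give a long product too.

Our construct is a single integrated copy, so no such product can form. We will use ordinary long-range PCR from the chromosomal flanks, sequence the product, trim the primers and compare it with the design. Those primers hide no construct bases.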